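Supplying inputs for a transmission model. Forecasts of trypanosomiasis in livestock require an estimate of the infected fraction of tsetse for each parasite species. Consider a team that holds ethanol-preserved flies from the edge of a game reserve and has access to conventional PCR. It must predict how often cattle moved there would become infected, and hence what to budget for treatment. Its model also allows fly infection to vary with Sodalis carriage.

The forecast depends on which tissue enters the extraction tube. Whole flies appear to offer the fullest coverage, yet they include DNA from parasites in recent blood meals. This reportedly persists for up to eight days in the abdomen, spanning two or three feeds, but disappears from the head within a day. Where wildlife is commonly infected, many uninfected flies would enter the model as vectors and inflate the budget.

Detach each head together with its proboscis using an unused blade, and purify DNA from this part only. Amplify ITS1 for trypanosomes and the haemolysin gene for Sodalis. No second tissue is needed to detect the symbiont, T. vivax, T. congolense or T. brucei. Although T. brucei develops in the midgut and salivary glands, it is found in heads far more often than that route suggests.

For each parasite, divide positive heads by heads successfully tested. Because positivity does not demonstrate ability to transmit, run the forecast across a range of infectious fractions. The clearance figures remain tentative and sensitivity is unestablished, so check against dissection of fresh flies where possible.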